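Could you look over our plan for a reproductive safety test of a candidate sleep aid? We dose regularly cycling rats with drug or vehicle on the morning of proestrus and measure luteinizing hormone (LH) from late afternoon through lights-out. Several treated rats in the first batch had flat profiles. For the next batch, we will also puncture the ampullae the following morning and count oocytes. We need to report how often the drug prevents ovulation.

A morning oocyte count reflects both release and transport. The LH surge triggers ovulation, and the oocytes pause in the ampulla before moving toward the uterus. If a drug brings ovulation forward, your blood samples may be flat and the oocytes may have left by dissection. That rat would look just like one that never ovulated, so you need to search the whole oviduct before recording a zero.

1. Choose a morning collection time when vehicle rats have swollen ampullae containing cumulus-enclosed oocytes, and verify this in every batch.
2. Remove both oviducts intact, each with its ovary and a little uterus, and examine them in buffered saline under a dissecting microscope.
3. Puncture swollen ampullae and count the contents.
4. Wherever an ampulla is unswollen or empty, open the full length of the tube with fine needles. Write down how many oocytes you find, where they lie, and whether the tissue is damaged.
5. Score ampullary oocytes as roughly normal timing and those further along as suggesting early ovulation. Reserve "no ovulation detected by collection" for two fully searched, empty oviducts. Those rats might still have ovulated later.
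6. Score LH independently, for example against the mean plus three standard deviations of proestrous morning values in your assay, and tabulate surge status against ovulation class. An estrous smear cannot resolve disagreements, since it reflects estradiol exposure.

The evidence for this pattern comes from stressed mice and is thin, so you will have to establish whether it occurs with your drug in rats. Position is also an indirect clock, and a drug could alter transport itself. If you find oocytes beyond the ampulla, collect another group earlier to see whether they really were released ahead of schedule.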